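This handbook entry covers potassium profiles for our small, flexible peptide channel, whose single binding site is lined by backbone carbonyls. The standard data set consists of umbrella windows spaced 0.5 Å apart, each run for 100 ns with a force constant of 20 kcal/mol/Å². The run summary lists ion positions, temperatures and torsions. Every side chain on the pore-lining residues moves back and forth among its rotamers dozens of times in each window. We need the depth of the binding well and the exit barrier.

Use ordinary umbrella analysis along the ion coordinate for these data.

More work is needed when a residue coordinates the ion through its backbone while its side chain turns only occasionally. Even an outward-facing side chain can then leave windows with unequilibrated rotamer mixtures and erase a real minimum. That calls for one ion map per restrained rotamer, followed by a torsional profile at each fixed occupancy. Here the side chains exchange dozens of times per window, so each window already averages over them.

1. **Discard the initial relaxation in each window.** Water and peptide need time to adjust to the newly placed ion, and early frames reflect the starting coordinates.

2. **Inspect neighboring position histograms.** Their relative free energies are determined from the regions they share. Add a window wherever there is a gap.

3. **Combine all production frames in one weighted histogram (WHAM) calculation.** The rotamers already appear in about their equilibrium proportions, so no sorting or dihedral restraint is needed. Confirm that the simulation and analysis programs use the same spring convention, since some include a factor of one half.

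4. **Compare the first and second halves of the production data.** Align the two profiles in the same reference region. A systematic difference means that the runs need extending.

5. **Estimate uncertainty from blocks longer than the correlation time.** Successive frames are not independent, and treating them as such makes error bars too small.

6. **Read off the well depth and exit barrier.** Measure the well relative to the reference region and the barrier from the bottom of the well, because only differences are meaningful.

7. **File the transition counts with the profile.** They show a later reader why a single curve was sufficient.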